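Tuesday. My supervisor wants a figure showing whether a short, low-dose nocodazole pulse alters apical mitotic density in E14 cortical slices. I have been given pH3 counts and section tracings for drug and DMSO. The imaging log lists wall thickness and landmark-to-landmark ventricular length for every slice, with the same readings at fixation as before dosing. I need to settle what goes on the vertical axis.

Nocodazole makes me think about geometry. When it thins the wall and extends the apical surface by about a quarter, density falls by a fifth, and I would have to multiply by the measured length factor before interpreting anything. Labs disagree about how reliably that happens, so the thing to consult is our own log. It shows neither thinning nor lengthening in either group, making the factor 1. Plain apical mitoses per 100 μm can go on the axis, with one point per slice, and I will compare drug with DMSO directly.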